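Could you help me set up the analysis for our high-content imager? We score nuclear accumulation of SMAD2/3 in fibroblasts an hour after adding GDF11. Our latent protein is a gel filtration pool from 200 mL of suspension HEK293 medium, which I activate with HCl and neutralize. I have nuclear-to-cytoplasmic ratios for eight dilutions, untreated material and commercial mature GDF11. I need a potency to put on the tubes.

Run another plate before labelling them. Nuclear SMAD2/3 looks the same whether GDF11, activin or TGFβ sent it there. A latent host factor in your pool could respond to HCl and pass every control you have, so the label should reflect only what a selective antagonist removes.

1. Process 200 mL of empty-vector medium exactly like your sample.
2. Treat both pools and plain buffer at pH 2.5 for one hour and neutralize, reserving some of each untreated.
3. Image non-saturating doses with and without 100 nM GASP1, the antagonist. Comparable mature GDF11 should drop to baseline with it.
4. Translate ratios into GDF11 equivalents first. Potency is then (unblocked − blocked) × dilution factor.
5. Look for agreement between dilutions, recovery of standard spiked into activated mock, and similar signals from that mock and the blocked sample. Add a purification step if most activity resists GASP1.
6. Transfect cells with the activating protease TLL2 and add unacidified complex the next day, including mock, GASP1 and no-TLL2 wells. This should confirm specific activity, though its size may differ.

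Label the tubes in GASP1-sensitive mature GDF11 equivalents.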